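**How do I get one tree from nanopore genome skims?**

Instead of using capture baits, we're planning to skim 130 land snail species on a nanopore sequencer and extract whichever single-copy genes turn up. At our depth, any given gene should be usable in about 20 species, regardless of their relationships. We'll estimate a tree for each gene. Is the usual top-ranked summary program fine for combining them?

**Best answer**

With about 85% of species missing haphazardly, use three programs: Asteroid, unweighted ASTER and ASTRAL-III. The usual favorite, hybrid weighted ASTRAL, wins against ASTRAL-III at 20–60% simulated missingness but loses at 80%, and nobody knows why. ASTRAL-III needs company because it can fail badly when genes are sparsest.

Should the three trees match, you're done. If not, expand ASTRAL-III's search with Asteroid's splits, and prefer that run if it raises the quartet score. Present any snail groupings that continue to conflict as uncertain.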